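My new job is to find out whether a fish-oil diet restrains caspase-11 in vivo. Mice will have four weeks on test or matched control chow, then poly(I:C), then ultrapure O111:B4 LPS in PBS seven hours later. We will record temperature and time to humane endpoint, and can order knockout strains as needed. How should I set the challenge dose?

I have an intervention with many possible actions and a single outcome from which to infer one of them. If that outcome depends on two things at once, weakening either will look the same. I need conditions in which the rival explanation can no longer account for survival.

The rival here is TLR4, which dietary fat could plausibly affect. It is tempting to pick about 10 mg/kg, where wild-type mice die and most *Casp11*−/− mice live. But that only establishes that the caspase is necessary. TLR4 can be necessary too, and I could end up describing dampened receptor signalling as caspase inhibition.

So I cannot count on poly(I:C) to make death independent of TLR4. The dose has to overcome primed *Tlr4*−/− mice as well. On control chow, I will pilot both knockouts and wild type around 25 mg/kg, a provisional figure from one colony, and watch them for more than 48 hours. I want the smallest dose at which receptor knockouts dependably reach endpoints while caspase knockouts keep an edge. Probably only 20–30% of the latter will survive, and I must resist easing off to improve that. I will size the feeding experiment from pilot survival times and compare the diets in both wild-type and *Tlr4*−/− mice.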